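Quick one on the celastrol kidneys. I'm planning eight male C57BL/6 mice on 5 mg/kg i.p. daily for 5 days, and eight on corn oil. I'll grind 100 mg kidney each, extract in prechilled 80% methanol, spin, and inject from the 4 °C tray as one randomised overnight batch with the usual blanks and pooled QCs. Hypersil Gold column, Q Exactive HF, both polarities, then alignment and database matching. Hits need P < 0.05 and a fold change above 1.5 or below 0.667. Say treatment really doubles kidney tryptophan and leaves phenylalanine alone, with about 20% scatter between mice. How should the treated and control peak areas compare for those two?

Within the linear range of electrospray, a compound's peak area scales with its concentration when the matrix is similar, as it should be with equal kidney masses extracted alike. Each compound has its own response factor, but that cancels when you compare the same ion between groups. Sensitivity or the extracts could drift overnight, though to create a difference the drift would have to line up with treatment, and to hide a doubling it would have to be enormous. Your randomised order spreads it over both groups, both amino acids keep well overnight in cold methanol, and the pooled QCs will show any trend, so it should add only a little scatter.

Expect treated tryptophan areas to average about twice the controls, and phenylalanine areas to be about equal. With 20% scatter and eight mice per group, each ratio has a standard error of about 10%, so tryptophan should land at roughly 1.6–2.5 and phenylalanine at roughly 0.8–1.2. Tryptophan should comfortably clear both cutoffs, and phenylalanine won't make your hit list.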